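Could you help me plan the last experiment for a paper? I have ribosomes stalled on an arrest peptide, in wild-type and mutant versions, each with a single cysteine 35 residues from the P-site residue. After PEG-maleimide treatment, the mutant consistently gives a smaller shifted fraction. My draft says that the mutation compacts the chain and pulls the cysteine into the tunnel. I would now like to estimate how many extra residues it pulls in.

Your only cysteine is at 35, where even a compact chain may already be exposed. Exposed cysteines label to a ceiling that differs between constructs, sometimes about twofold, and an extended chain can have the lower ceiling. Your mutant could therefore be either more or less compact.

Make single-cysteine versions of both peptides at 20, 25, 30, 35, 40 and 45. Label the isolated complexes identically, quench, precipitate the peptidyl-tRNA and calculate shifted/(shifted + unshifted) after subtracting background. Add positions if either curve lacks a protected floor or an outer plateau.

Then divide each curve by its own plateau and find the interval where it crosses one half. Your claim holds only if the mutant crosses farther from the P site than the wild type. The displacement estimates the extra residues, at roughly five-residue resolution.

Include compact and extended references, since the published boundaries may not suit your peptide, and check that protected cysteines become labelled after RNase release. Until then, write only that position 35 is less accessible in the mutant.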